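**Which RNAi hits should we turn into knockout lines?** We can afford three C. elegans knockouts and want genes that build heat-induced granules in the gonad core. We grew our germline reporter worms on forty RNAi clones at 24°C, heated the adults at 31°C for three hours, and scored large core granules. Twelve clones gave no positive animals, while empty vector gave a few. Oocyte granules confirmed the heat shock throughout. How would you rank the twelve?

I wouldn't order knockouts from those scores. Rearing at 24°C makes large core granules so scarce that an irrelevant clone can easily score zero, even with normal oocyte granules. Repeat all forty with worms raised from hatching at 20°C, staining for CGH-1 if your reporter goes silent. Once empty vector gives around 90% positive cores, rank clones by how reproducibly they lower that fraction. Independent confirmation of the rearing effect is lacking, so include an extra empty-vector plate grown at 24°C to see whether it explains your low baseline.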